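A rule learned on one kind of thing makes other kinds look more like it than they are.

In one molecular simulation model, a term describing the charge around hydroxyl groups is customarily shrunk by a factor tuned on small alcohols. Carry that factor over to glucose and you weaken the hydrogen bonding at every hydroxyl, apparently understating the sugar's affinity for water.

In reversed-phase chromatography, bridged lipids of one family leave the column before their unbridged partners. Expect that of a related, branched lipid and you will miss it, because for unknown reasons it comes just after. Both times, one family's habit passes for a law.

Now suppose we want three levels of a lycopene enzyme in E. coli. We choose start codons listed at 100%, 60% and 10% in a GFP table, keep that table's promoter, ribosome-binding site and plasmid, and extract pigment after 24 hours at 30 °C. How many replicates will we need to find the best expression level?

Before counting flasks, ask whose percentages those are. Borrowed numbers bring their source's peculiarities along. GFP is our small alcohol, and the enzyme is our glucose. As with the lipids, even the order may reverse. Replication would then give us a precise optimum with the wrong label, while the best level might go untested.

Start-codon strengths can shift severalfold between genes, in either direction, even with identical upstream sequences, probably through mRNA folding and nearby starts. So put NNN, a mixture of all four bases at each position, at the enzyme's own start, and screen for pigment. A hundred colonies give a 99% chance of success if any of three codons would do. Then sequence and rebuild the winners, and spend your replicates comparing those with the parent.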